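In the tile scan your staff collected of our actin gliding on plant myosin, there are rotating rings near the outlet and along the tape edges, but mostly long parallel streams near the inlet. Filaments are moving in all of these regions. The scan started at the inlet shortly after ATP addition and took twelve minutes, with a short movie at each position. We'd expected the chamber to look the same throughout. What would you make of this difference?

My first suspicion is that you're seeing the pattern develop over time. The inlet was imaged just after ATP addition and the outlet up to twelve minutes later, and rings take about ten minutes to mature from streams even with a fast myosin. The inlet may well have had rings too by the end.

You can check this in the existing data by comparing tile timestamps, especially along the tape. If edge tiles show rings only when they were taken late, timing could explain everything. If early edge tiles already have rings while their central neighbours have streams, position matters too.

In that case, the likeliest cause is uneven density. Myosin and actin bind as they enter, so the inlet can end up more heavily coated than the outlet and the slowly flushed edges. Too much actin delays and suppresses rings, apparently by holding filaments in streams. Compare mean actin fluorescence between regions, and if the inlet is brighter, dilute the actin and load two or three chamber volumes, ideally from each end in turn. Flow during ATP addition can also align filaments, which I'd suspect if the streams all follow the channel axis. Gentler perfusion may help with that. Evaporation or tape adhesive could affect the margins, but I'd only pursue those if rings stay confined there. Since filaments move everywhere, dead motor or a lack of ATP is unlikely.

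For the next run, ask us to scan a fresh chamber starting at the outlet, then repeat the scan at about 30 minutes. Seal the ends and include ATP regeneration so that it stays active. If streams appear wherever the scan starts and rings are everywhere on the second pass, it was timing, and you can simply wait for the pattern to settle before collecting data. If the inlet keeps its streams, change the loading as above and wash out unbound actin before adding ATP. Roughly 15 filaments/µm² is a reasonable starting target, but the best density may differ for your myosin, so try a short dilution series. Then compare samples at a fixed time in the middle of the chamber, away from the tape.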